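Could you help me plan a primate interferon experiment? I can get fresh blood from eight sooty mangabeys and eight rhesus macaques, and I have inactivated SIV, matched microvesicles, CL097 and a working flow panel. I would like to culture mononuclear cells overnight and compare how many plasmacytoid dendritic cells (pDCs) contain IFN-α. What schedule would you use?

IFN-α induction by inactivated SIV is already strong at 2 hours in both species, but it subsides in mangabeys while macaques keep going. Your most important decision is therefore to add brefeldin A at 2 hours. If you allow 8 hours for the response to build, much of the mangabey protein will have left the cells, and real responders will score negative.

Start isolation as each sample arrives, keeping handling times equal between species. Even a few hours on the bench may sharply reduce mangabey responses.

Suspend the cells at 4 million/mL and give them 30 minutes with IL-3 at 1 ng/mL. Set up four conditions per animal: inactivated virus at 3 µg/mL, microvesicles, no stimulus, and CL097 at 10 µM. Two hours later, add brefeldin A to 10 µg/mL in all staining wells. Going earlier has not been validated.

Collect the cells 18 hours after stimulation. Stain for viability and surface markers, then fix, permeabilize and stain for IFN-α. Score the positive fraction of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

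Negative controls should stay under 2%, and CL097 should turn about half the pDCs positive in either species. With virus, expect around two thirds in macaques and two fifths in mangabeys, with wide variation among mangabeys and lower values for some strains.

Before describing any response as deficient, sample unblocked wells for IFN-α mRNA at 2, 4, 8 and 18 hours. Normalize to a reference gene and divide stimulated by unstimulated values. This also lets you report strength and duration separately. If transcripts rise early but staining is poor, examine your timing first.

The evidence on block timing and processing delays is thin. You can check both by splitting one draw among 2-, 4- and 8-hour blocks and holding back a portion for delayed processing. Keep the schedule that catches the shortest response.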